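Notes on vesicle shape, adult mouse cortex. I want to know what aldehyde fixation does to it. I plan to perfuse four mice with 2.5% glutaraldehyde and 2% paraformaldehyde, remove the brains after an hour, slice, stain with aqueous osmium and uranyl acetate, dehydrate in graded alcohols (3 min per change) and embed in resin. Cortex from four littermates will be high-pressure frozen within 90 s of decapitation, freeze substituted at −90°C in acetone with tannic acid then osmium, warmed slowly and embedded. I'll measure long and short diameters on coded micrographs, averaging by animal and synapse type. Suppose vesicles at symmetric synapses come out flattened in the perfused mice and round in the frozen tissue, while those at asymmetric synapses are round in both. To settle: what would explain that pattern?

The detail that stands out is that the two groups differ in more than aldehyde exposure. The perfused tissue also meets aqueous osmium and alcohol dehydration, while the frozen tissue spends up to 90 s without circulation. Could one of these be the real cause?

Dehydration is a poor candidate for the main effect, because it follows osmium, which stabilises membranes and largely ends their osmotic responsiveness. The vulnerable period comes earlier, when aldehydes have cross-linked proteins but vesicles can still lose water to the fixative and buffer. The delay before freezing can alter extracellular space and release some vesicles, but it is an implausible way to round off a whole population of flat ones. Sectioning or compression would not pick out one synapse type, and the round vesicles at asymmetric synapses provide an internal check on that.

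The explanation is that vesicles at both synapse types are approximately spherical in life, and those at symmetric synapses flatten during aldehyde fixation and its associated aqueous steps. These terminals are mostly GABAergic, and their vesicles differ in contents and transporters from the glutamatergic vesicles at asymmetric synapses. That plausibly makes them more prone to osmotic collapse, although diameters alone will not identify the molecular reason.

Flattening is therefore a fixation artefact that reveals a real difference between vesicle populations. It remains a useful marker of inhibitory synapses in perfused cortex, while the frozen tissue gives the better estimate of native shape.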